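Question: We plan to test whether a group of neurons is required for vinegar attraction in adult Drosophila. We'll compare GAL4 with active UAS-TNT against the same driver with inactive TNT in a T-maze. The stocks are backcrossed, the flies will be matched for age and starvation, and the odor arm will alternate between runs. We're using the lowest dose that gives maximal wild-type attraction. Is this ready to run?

Best answer: People will ask about side bias, but alternating the arms covers that.

I'd look at the assumption that your effector stock is harmless until activated. When a conditional tool has effects in its supposedly off state, they get credited to whatever you aimed it at, and a dummy carried by another stock need not share them. In your maze, any sensory weakness inherited from the active TNT parent would enlarge the apparent role of your neurons, or create one.

In larvae responding to propionic acid, the active UAS-TNT strain can apparently cut attraction without a driver, despite backcrossing and a dose that is saturating for wild type. Leaky expression and insertion effects are possible reasons. For adults and vinegar this is only a suspicion, but your two groups can't exclude it.

So add two crosses, each TNT line to your background strain. Pilot those and driver with inactive TNT at several vinegar concentrations. If all three respond normally at your planned dose, keep it. Otherwise take the lowest at which they are strongly and equally attracted, and settle on it before testing silenced flies. Run all four genotypes in the same sessions, and claim a requirement only if the silenced flies are less attracted than both the inactive-TNT driver group and the driverless active group.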